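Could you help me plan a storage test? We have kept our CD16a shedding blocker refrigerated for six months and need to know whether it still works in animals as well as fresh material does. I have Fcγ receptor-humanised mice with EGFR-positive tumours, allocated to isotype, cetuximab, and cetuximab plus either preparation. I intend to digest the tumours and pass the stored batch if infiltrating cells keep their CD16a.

That criterion could reject both batches even if both work. Effective combinations can lower CD16a on tumour NK cells and macrophages, probably because receptor production and internalisation change too.

Base your decision on blood NK cells. Bleed on day 21, stain with a non-competing CD16 clone, and score each mouse's percentage of CD16a-positive NK cells. Confirm that cetuximab lowers this against isotype, then compare how well each batch prevents the drop. This readout has little validation, so pilot it with fresh material before fixing a pass mark.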